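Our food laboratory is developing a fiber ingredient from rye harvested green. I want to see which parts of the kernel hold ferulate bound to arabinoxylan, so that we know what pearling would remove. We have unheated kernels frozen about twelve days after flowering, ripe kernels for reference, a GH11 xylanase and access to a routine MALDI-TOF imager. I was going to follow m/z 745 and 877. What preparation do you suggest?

The standard preparation uses xylanase by itself, but in green kernels it risks mapping acetate where you expect ferulate. Young wheat has so much acetylated arabinoxylan that the M+2 isotopes from m/z 743 and 875 hide the small peaks you plan to follow. I cannot promise that rye does the same, so digest one section per harvest that way and look for series with 42 Da spacing.

If you find them, switch both harvests to xylanase plus acetylxylan esterase. A CE6 enzyme is a good candidate once a feruloylated standard has come through it unchanged. An alkaline wash would cost you the ferulate.

Make up the desalted enzymes in water, trying 5 U/mL xylanase first. Deposit 0.3 µL/mm² in fine droplets and keep the slides fully humidified for three hours at 40 °C. Adjust the esterase upward until the green kernels show no acetyl series. Add a uniform internal standard, then DHB with equimolar dimethylaniline.

Base your pearling decision on feruloylated-to-nonferuloylated ratio images in which 743 and 875 have dropped out but both targets remain.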